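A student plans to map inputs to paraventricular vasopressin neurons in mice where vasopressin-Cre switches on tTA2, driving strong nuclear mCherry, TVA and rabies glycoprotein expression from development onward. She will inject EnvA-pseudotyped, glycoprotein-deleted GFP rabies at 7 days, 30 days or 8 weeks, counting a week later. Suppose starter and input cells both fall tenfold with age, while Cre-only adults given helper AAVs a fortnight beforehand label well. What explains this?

The likeliest explanation is that prolonged transgene expression is damaging or killing the vasopressin neurons, leaving fewer to infect. The decline should not be read as developmental pruning.

Pruning would reduce the inputs per starter cell. Here both counts fall tenfold, so that ratio is unchanged and the loss lies in the starters. The AAV controls show that adult vasopressin neurons can still be infected and pass virus to their inputs. Those neurons have made the tracing proteins for only two weeks at injection, whereas the oldest transgenic neurons have made them, along with tTA2, for about two months. Sustained high levels of tTA2 or rabies glycoprotein can be toxic, so even the surviving cells may have abnormal connections.

Transgene silencing could also reduce starter numbers. To distinguish it from cell loss, she should count vasopressin-stained and mCherry-positive neurons in uninjected mice at each age against Cre-only littermates. Silencing would spare the vasopressin population, while degeneration would deplete it. For mapping, she should restrict expression to a short, matched window using doxycycline or helper AAVs.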